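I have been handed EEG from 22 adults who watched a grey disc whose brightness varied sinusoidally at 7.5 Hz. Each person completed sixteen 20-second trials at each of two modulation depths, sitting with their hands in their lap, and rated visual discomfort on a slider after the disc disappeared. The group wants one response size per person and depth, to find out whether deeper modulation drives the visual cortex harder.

My normal move would be to sum the fundamental and its harmonics. The weakness of that sum is that it credits the senses with anything that repeats in time with the stimulus. When a stimulus drifts at around 0.1 Hz and people rate it continuously, the tracking can add harmonic peaks while hardly changing the fundamental. With data like those, I would remove repeating transients and score only the fundamental, unless the harmonics survived in runs without rating.

Could that be happening here? The disc cycles 7.5 times a second, and the slider moves only once it has gone. No rating movement is synchronized with the flicker, so the harmonics can reasonably be read as part of the visual response. Dropping them would discard signal. I will sum as usual.

1. I will apply an average reference, reject trials with artifacts, and fix the cluster as Oz, O1 and O2 before looking at the results.
2. I will keep seconds 2 to 20 of each trial, which skips the onset response and leaves exactly 135 cycles.
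3. I will average the trials for each person and depth, then Fourier transform the average to get amplitudes in bins 1/18 Hz apart.
4. At 7.5 Hz and each multiple, I will subtract the mean amplitude of ten bins on either side, skipping the immediately adjacent ones. This keeps background activity from accumulating in the sum.
5. I will choose the harmonics that stand clear of the noise in the spectrum pooled over people and depths, leaving out any that coincide with mains interference. Pooling avoids favoring either depth.
6. I will add the corrected amplitudes of the fundamental and those harmonics, using the same set throughout, and compare the depths with a paired test.

That sum is the number I will send back.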